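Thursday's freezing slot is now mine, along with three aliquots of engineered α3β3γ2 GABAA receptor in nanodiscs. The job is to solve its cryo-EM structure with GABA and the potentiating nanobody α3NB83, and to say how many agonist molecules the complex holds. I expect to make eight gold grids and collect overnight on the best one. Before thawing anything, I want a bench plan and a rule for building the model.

All three aliquots get 200 µM GABA first. After that preincubation I will add α3NB83 to 6 µM, within the working range of 5 to 7 µM. It binds perfectly well as the second addition.

Forming the nanobody complex beforehand would seem harmless, given that it covers neither agonist site. Yet that order leaves one site closed and without visible GABA, while GABA first gives density at both. Early closure of loop C probably keeps the agonist out, though I cannot dismiss ligand that is there and poorly resolved.

In the map, I will find all the nanobody's contacts, even glancing ones, since the β subunit it touches carries the pocket to watch. I will contour the other pocket until its GABA is strong, then move across without changing the level. A closed lid or a good match to a bound reference will not count as a ligand. If density is missing, I will write "no visible GABA", which allows for low occupancy, and build only the molecules I can see.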